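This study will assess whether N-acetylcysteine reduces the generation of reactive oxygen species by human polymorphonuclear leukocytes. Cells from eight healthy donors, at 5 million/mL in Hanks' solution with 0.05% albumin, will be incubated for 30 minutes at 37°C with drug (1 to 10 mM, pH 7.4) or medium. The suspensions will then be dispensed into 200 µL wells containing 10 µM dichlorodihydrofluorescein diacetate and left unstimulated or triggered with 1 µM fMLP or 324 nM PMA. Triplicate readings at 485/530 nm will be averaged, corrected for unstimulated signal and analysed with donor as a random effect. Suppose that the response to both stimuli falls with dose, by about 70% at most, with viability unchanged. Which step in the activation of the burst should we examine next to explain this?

Before we choose a step, let's write down what is in the well. There is no wash, so the drug is still present during detection. Ignoring dilution on dispensing, we have 200 to 2,000 nmol of thiol against 2 nmol of probe. Up to a million cells, making a few nanomoles of superoxide per minute with PMA, supply roughly 100 nmol in half an hour, and much less with fMLP. At the higher doses, the thiol will not run out.

Could it compete fast enough? N-acetylcysteine reacts slowly with superoxide and hydrogen peroxide, but the probe does not report either directly. Its oxidation depends on peroxidases and secondary oxidants. Thiols consume hypochlorous acid very rapidly, intercept radicals and can reduce the probe's radical intermediate. With a nominal 100- to 1,000-fold excess, even a much slower competitor could remove 70% of the signal. Limited uptake reduces that advantage inside cells, but oxidants and probe also leak out.

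Now we add the biology. PMA bypasses the fMLP receptor, so inhibition of both tempts us towards protein kinase C or oxidase assembly. Yet both responses also share the detection chemistry. Neither unchanged viability nor subtraction of unstimulated signal separates these explanations.

We should therefore not pursue an activation step yet, because scavenging and probe interference are the likeliest explanation. We should titrate the drug against hydrolysed probe, peroxidase and a peroxide source without cells, then measure stimulated oxygen consumption with drug-only blanks. Cytochrome c would mislead us, because thiols reduce it. We expect the burst to be largely intact, and would examine p47phox phosphorylation and translocation only if oxygen consumption falls.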